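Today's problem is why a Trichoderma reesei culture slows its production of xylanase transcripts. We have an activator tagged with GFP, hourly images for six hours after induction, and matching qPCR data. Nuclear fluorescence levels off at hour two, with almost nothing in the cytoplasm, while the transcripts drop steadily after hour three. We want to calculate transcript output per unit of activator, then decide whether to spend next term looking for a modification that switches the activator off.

Look at your denominator before you divide. GFP resists proteases and can keep glowing after the activator attached to it is destroyed. In this fungus, free GFP appears to cross nuclear pores poorly, so even dark cytoplasm offers no reassurance. Divide by brightness and you could spend a term explaining the inactivity of a protein that has gone.

Repeat the induction, freezing biomass whenever you image and sample RNA. Extract cold with protease inhibitors and run an anti-GFP Western blot, about 20 µg per lane, keeping everything down to free GFP at 27 kDa. Include an untagged strain, a light load of a GFP-only strain, and a stable fusion to reveal damage during extraction.

From unsaturated bands, divide the full-length signal by the sum of all GFP-specific bands. If that fraction stays high, brightness is a reasonable denominator. If it falls, use the loading-normalized full-length band, from nuclear fractions if your claim is about nuclei. Should activator and transcripts decline together, simple loss may explain the slowdown. Should intact activator persist, your search becomes worthwhile.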